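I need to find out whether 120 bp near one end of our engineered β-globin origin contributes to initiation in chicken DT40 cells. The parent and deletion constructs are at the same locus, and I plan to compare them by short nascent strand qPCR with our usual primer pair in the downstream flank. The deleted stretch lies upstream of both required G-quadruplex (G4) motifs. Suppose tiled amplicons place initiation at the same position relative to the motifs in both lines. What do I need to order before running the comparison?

My first concern with a deletion is whether it moves the point at which I measure. Removing DNA between the last required G4 and the amplicon brings the two closer, even though the PCR product is identical. A shortened β-globin origin in DT40 reads about twice as high roughly 150 bp past that motif as it does a little under 200 bp further out. With that kind of deletion, I would move the amplicon outward to restore the parent's distance.

So which DNA am I losing? Reading 5′ to 3′ along the G-rich strand, I pass the deletion, then both motifs, then the amplicon. None of the 120 bp comes from the interval that matters, so the distance is unchanged. Shifting my primers by 120 bp would create a mismatch.

Equal distances could still mislead me if initiation had moved, but the tiling covers that.

I have nothing new to order. I will calibrate the usual pair on genomic DNA from each line and compare the two origins with it.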